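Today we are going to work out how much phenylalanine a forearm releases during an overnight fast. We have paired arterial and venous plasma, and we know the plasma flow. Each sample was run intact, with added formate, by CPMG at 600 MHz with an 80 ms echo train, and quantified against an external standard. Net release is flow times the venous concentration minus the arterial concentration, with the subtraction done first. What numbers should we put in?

Most of you would insert the concentrations as measured. But protein binding can hide a third of phenylalanine's CPMG signal, distorting your difference. Fortunately, fast exchange widens the peak as it shrinks.

So take its half-height width in Hz and subtract its width in a matched protein-free standard. Then subtract formate's sample-minus-standard width, which accounts for shimming. Multiply the concentration by one plus 0.567 times what remains. Do this separately for artery and vein before calculating release. That slope is empirical, and small differences magnify errors, so check several pairs after methanol extraction.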